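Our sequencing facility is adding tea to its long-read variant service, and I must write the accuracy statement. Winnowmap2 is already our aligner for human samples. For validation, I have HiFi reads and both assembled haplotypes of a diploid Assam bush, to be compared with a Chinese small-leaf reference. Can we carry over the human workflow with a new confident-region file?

Revalidate first, starting from minimap2. The aligners are level on human data, but expect lower F1 from Winnowmap2 in structurally divergent plants. Run both, because that ranking is provisional. Your region file cannot exclude reads from Assam-only DNA, which can align convincingly to trusted repeats and prove costlier than polyploidy. To check, simulate 10-fold and 30-fold datasets from your haplotypes. Analyze each whole, then retaining only reads with most bases from sequence aligning one-to-one. If that rescues precision and ends any depth penalty, try an Assam reference and validate again.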